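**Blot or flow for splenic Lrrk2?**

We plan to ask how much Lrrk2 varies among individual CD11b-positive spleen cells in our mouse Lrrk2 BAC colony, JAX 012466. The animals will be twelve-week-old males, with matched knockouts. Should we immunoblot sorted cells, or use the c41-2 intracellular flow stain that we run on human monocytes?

**Best answer**

Moving a stain between species can drop a real signal into the background, provided that the new cells have much less target. That is probably why wild-type mice can look like knockouts by Lrrk2 flow. In culture, their macrophages contain around one-fifth of the human level.

Your colony doesn't have that shortfall. It overexpresses Lrrk2 from the native promoter, its macrophages reach approximately human levels, and its myeloid cells give a resolvable signal.

Use flow, since a blot would average away the variation you want. Stain surface markers, fix, permeabilize and add titrated Alexa Fluor 647 c41-2. Gate live CD45-positive, CD11b-positive cells, compare their distribution with the knockouts', and report it for this overexpressing line.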